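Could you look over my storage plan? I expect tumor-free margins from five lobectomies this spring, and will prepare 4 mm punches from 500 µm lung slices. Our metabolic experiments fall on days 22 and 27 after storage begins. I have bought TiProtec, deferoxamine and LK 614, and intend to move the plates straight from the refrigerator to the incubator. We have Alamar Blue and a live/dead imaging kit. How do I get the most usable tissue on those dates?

If you mixed everything you bought and checked it by imaging, you could report good preservation for punches that had lost most of their metabolism. Leave out deferoxamine and LK 614. With your rewarming procedure, these iron chelators make little difference at day 14, but expect roughly half the chelator-free activity near your first date and a fifth near your second. The stain is unlikely to separate the two.

Here is how I would proceed.

1. Let the slices recover in culture medium overnight. Measure a baseline for each patient, using the assay conditions in step 5.
2. Make chelator-free TiProtec with 1% penicillin/streptomycin your main solution. For the first donors, also prepare a version with fresh 100 µM deferoxamine and 20 µM LK 614, and allocate punches from each slice between them at random.
3. Put every punch in 500 µL and leave it at 4 °C without feeding. Use a separate plate for each date.
4. On days 22 and 27, give the plate three hours at 37 °C in its existing solution.
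5. Move three punches per group into warm, phenol-red-free DMEM/F-12 with Alamar Blue. Read them after two hours, together with wells containing no tissue.
6. Work out 100 × (stored signal − blank) / (baseline signal − blank) for each donor, and use those paired values to confirm the formulation.

That confirmation is worth the tissue, because this advice rests on few donors and one metabolic assay. If you have another reason to want chelators, add a group that is stored with them but rewarmed without them. Whether this restores activity is unknown.

Finally, bring the experiments inside 14 days if you can. Even the better solution will probably leave only about half of fresh activity by day 27, and responsiveness to fibrotic stimuli has not been established beyond two weeks.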